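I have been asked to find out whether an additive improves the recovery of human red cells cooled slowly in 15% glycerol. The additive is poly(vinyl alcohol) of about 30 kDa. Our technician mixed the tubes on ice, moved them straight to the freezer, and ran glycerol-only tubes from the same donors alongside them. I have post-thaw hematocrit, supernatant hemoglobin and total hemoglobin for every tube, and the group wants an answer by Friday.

I will compare each tube directly with its donor's control, taking percent integrity as 100 × [1 − (1 − hematocrit fraction) × supernatant hemoglobin / total hemoglobin].

The cold, hurried mixing would worry me with a small molecule such as β-PMP-Glc. That compound needs 5–10 minutes at room temperature, perhaps to enter cells or interact with their membranes, and otherwise does worse than glycerol alone. But this polymer stays outside the cells and acts on the ice there. I need no warm repeat, so I will report the paired differences as they stand.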